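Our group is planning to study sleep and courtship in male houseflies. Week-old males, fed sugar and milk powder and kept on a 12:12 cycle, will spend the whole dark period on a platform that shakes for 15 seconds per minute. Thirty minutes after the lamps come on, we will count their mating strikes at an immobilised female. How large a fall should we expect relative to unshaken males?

Before guessing a size, notice that your treatment stops, and your measurement starts, just as a day-active animal is being roused anyway. A moderate impairment could be invisible at such a moment and still emerge later, or after longer treatment. Your count might therefore fall very little, leading you to dismiss an effect that another schedule would reveal.

I cannot give a figure for houseflies, but male Drosophila offer grounds for caution. Taking lights-on as ZT0, they court at roughly control levels after shaking from ZT12 to ZT0. They court less after ZT16-ZT4, and far less after sixteen hours. Concealment by morning arousal is merely a proposed explanation, and the later window has not been separated from the later test.

Check your species by keeping the planned group and adding ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4. Test each half an hour after its shaking ends, beside unshaken males. If houseflies behave similarly, the sixteen-hour groups should show the largest fall.

Before attributing that fall to sleep, compare ZT12-ZT4 at your current rate with ZT20-ZT4 at 30 seconds per minute. The total shaking and stopping time are identical, so better courtship in the eight-hour group would point to prolonged sleep loss.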